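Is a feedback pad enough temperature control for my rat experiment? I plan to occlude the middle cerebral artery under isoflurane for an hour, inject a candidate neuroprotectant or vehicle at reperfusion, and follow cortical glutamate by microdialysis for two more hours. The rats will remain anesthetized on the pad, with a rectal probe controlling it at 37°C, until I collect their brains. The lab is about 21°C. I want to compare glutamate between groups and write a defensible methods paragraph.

Your rats stay anesthetized on the feedback pad right up to brain collection, and that makes the pad enough.

Extra warming becomes necessary when an animal wakes and leaves the pad. Rats held at normal temperature through isoflurane surgery can then cool by 2–3°C within about an hour in unwarmed cages at around 21°C, even if they received only vehicle. Since cooling protects the brain, that can confound a neuroprotection experiment. It is why survival protocols should put cages half over a heat mat and measure temperature from waking. Your animals never enter a recovery cage, so that unprotected interval doesn't exist.

You can run the usual procedure:

1. Put each rat on the pad as soon as it is anesthetized. Insert the rectal probe to a consistent depth and tape it in place, because the controller depends on that reading.
2. Set the controller to 37°C, and let temperature settle before collecting baseline dialysate.
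3. Keep feedback control running through occlusion, injection, reperfusion and both hours of sampling. Confirm that the probe is still seated whenever you reposition the animal.
4. Write down core temperature with each dialysate sample, so that every glutamate value has a matching reading.
5. Leave the rat on the pad under anesthesia until you collect the brain.
6. Summarize the actual temperatures for each group. This shows that the animals were at the target as well as being similar to one another.

In your methods, give the anesthetic regimen, the set point, the probe site and the measured temperature range. State that the procedure was terminal and that feedback warming continued until tissue collection.

You have no need for recovery mats or implanted loggers here. Go ahead with the pad alone, and compare glutamate between drug and vehicle as planned.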